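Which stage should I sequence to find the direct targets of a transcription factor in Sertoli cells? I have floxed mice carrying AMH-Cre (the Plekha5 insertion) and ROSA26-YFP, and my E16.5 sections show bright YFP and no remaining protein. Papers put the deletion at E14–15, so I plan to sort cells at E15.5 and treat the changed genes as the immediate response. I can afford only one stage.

**Best answer:** E15.5 could be days into secondary effects. That published date is only an upper bound: this driver can label essentially all Sertoli cells by E12.5, with protein disappearing about a day later. Labs report mixed timing, so check yours before sequencing.

Stain E11.5 (sexed by PCR), E12.5 and E13.5 for YFP, your factor and an independent Sertoli marker. Add E14.5 if protein persists. Don't assume E11.5 is negative. Sequence the first stage at which most YFP-positive cells lack protein, alongside Cre-positive reporter controls with wild-type target alleles. That enriches for direct targets, though it doesn't prove binding.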